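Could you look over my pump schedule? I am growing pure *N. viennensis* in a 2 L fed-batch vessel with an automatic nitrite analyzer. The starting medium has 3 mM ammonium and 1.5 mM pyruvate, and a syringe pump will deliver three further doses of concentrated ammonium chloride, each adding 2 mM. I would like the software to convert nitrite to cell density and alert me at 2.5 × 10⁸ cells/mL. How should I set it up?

Add pyruvate to the feeding schedule first. Your starting ratio is fine, but the doses bring cumulative ammonium to 9 mM, which calls for at least 4.5 mM pyruvate in total.

Pyruvate is destroyed as it removes the cells' peroxide, so keeping each ammonium dose small does not reduce the overall need. Once it runs low, the culture can go on making nitrite without making cells, and your alert would announce a density you had never reached.

1. Deliver 2 mmol of sterile pyruvate with each 4 mmol dose of ammonium.
2. Before the first dose, divide the gain in counted cells by the gain in nitrite, and enter that slope and the starting values in the software.
3. Count between doses, looking also for bacteria that could feed on the pyruvate.
4. If counts flatten under a rising analyzer trace, make up any missed pyruvate and recount to confirm recovery.
5. When the alert comes, count before harvesting.

The one-to-two ratio rests on little evidence, so let those late counts tell you whether it suffices in your vessel.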